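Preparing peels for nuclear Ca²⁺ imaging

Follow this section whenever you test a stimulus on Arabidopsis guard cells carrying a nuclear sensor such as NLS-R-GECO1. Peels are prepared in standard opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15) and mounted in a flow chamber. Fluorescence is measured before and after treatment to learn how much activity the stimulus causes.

Nuclear fluctuations can arise from opening buffer alone, because its 20 µM CaCl₂ excites guard cells even in 50 mM KCl. They are easily mistaken for responses.

1. Illuminate peels in full buffer for three hours to open the stomata.
2. Record the baseline in matching buffer without added CaCl₂, which lets nuclei stay quiet.
3. Apply the stimulus promptly in that solution, since returning calcium would itself stimulate the cells.

This practice has not been widely tested, so first compare both buffers over a full recording on your own rig.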